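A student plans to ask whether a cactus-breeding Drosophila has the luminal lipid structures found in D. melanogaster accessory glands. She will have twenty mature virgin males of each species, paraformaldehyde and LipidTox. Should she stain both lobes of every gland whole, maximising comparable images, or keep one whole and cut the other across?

The method is proven on one material and must now penetrate another. Wherever entry is poorer, less is detected, however much is there. Proteins clumped on beads are likewise missed after a cool enzyme digest, possibly because the enzyme cannot get into the clumps.

For the student, the obstacle is the gland wall, which can admit dye in one species and exclude it in another. Forty dark lobes could persuade her that the cactus fly lacks structures that it really makes.

She should cut one lobe, because even a unanimous whole-mount negative must be coded unknown. Treat both species alike, stain at 1:50 for an hour, and inspect secretion retained near the cut. Staining in either lobe establishes presence. Absence requires exposed contents that are negative with LipidTox and LysoTracker Deep Red, and no similar structures under differential interference contrast.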